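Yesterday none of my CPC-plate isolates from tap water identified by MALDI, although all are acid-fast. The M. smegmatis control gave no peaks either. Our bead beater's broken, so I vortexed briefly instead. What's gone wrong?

The brief vortex almost certainly failed to break the cells open. Mycobacterial walls need hard mechanical disruption, and your blank M. smegmatis spectrum points to the preparation, so the isolates are probably fine.

You can manage without the beater. Suspend a generous loopful of fresh growth in 300 µL water, avoiding agar, and heat inactivate at 95 to 100°C for 30 minutes. Add 900 µL ethanol, spin for two minutes at full speed, remove all the liquid and dry the pellet thoroughly, since leftover ethanol weakens extraction.

Add a small scoop of 0.5 mm zirconia/silica beads and about 20 µL acetonitrile, then vortex flat out for five to ten minutes, ideally in a horizontal tube adapter. Add an equal volume of 70% formic acid, vortex again and spin. Spot 1 µL of supernatant, let it dry and overlay with 1 µL HCCA matrix.

Try M. smegmatis and two isolates first, alongside your calibrant or an ordinary E. coli spot. If that also gives no peaks, make fresh matrix, then check the target and instrument. If only the mycobacteria fail, use more biomass and add about 15 minutes in a sonicating bath, or borrow a beater.

Once the control identifies, any isolate with good peaks but no match in the mycobacterial library needs a purity check, followed by hsp65 or rpoB sequencing.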